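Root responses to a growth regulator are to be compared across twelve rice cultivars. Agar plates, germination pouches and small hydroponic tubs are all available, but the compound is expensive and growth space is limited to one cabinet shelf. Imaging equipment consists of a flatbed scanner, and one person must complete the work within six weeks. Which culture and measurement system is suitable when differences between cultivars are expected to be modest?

I would use near-vertical agar plates and scan them. They need little compound, fit on one shelf and let you follow individual roots, which helps resolve modest differences.

1. In week one, pilot five doses on two cultivars and choose one giving about half the maximum response.
2. Dehusk seed, sterilise for 20 to 30 minutes in 2% sodium hypochlorite, rinse well and germinate for two days at 28 °C. Start twice what you need.
3. Transfer five seedlings with 5 to 10 mm roots to each 12 cm square plate, containing 50 mL of half-strength MS with 1% agar. Mark the tips and shade the roots.
4. Run two treated and two solvent control plates per cultivar in randomised positions. That takes 48 plates and 1.2 litres of treated medium.
5. Scan at 400 dpi after three days, before roots reach the bottom, and trace new growth in Fiji.
6. Complete four weekly runs, leaving week six for analysis or repeats.

Test the cultivar by treatment interaction on log growth, with run as a block and plate as the replicate, so that vigour is not mistaken for sensitivity.

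Switch to pouches if roots coil in the pilot or you need older lateral and crown roots. Tubs only justify their compound use for treatments lasting weeks.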